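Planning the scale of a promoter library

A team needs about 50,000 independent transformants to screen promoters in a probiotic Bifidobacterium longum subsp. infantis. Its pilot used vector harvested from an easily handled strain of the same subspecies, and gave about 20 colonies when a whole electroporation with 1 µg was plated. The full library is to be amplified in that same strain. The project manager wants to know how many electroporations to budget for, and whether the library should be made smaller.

Simple division gives 2,500 electroporations, but that estimate rests on a questionable DNA source. Even within a subspecies, a donor's methylation need not protect against the recipient's restriction enzymes. It can lower the yield below that of unmethylated plasmid, so the pilot should not be read as an already improved result.

Repeat the pilot with vector from dam⁻ dcm⁻ E. coli, the default when no matched donor exists. Compare it with an equal mass of the original DNA in one batch of recipient cells, using triplicates and a no-DNA control. Efficiency equals colonies divided by the product of micrograms used and fraction plated. Retain the current donor only if it comes out ahead, since the size of any penalty cannot be predicted.

The number of electroporations is then 50,000 / (efficiency × micrograms per electroporation), measured at the intended dose. If this remains impractical, consider amplifying the library in a restriction-deficient derivative of the recipient itself, with its methylation preserved. Limited evidence suggests that this can raise yields a hundredfold or more over unmethylated DNA. Settle the source before shrinking the library.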